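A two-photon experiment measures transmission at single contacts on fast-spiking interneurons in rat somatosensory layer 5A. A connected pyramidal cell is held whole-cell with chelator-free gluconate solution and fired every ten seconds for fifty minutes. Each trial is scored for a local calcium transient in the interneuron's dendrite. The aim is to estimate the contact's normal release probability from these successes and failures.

Pooling all trials would probably overestimate normal release. With reliable detection, the expected success fraction is the average of p(t), the release probability at time t after pyramidal break-in. Dialysis apparently raises p(t) for 20–30 minutes, enough to nearly double EPSPs, so pooling largely measures altered synapses. Calculate successes divided by trials separately for early and plateau windows.

Dialysis-driven drift should restart when its source is renewed. Therefore, hold each partner in turn for at least 45 minutes and replace the other. Sparse evidence implicates the pyramidal cell. Test this directly, since analogy fails even for layer 2/3 inputs, which remain stable.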